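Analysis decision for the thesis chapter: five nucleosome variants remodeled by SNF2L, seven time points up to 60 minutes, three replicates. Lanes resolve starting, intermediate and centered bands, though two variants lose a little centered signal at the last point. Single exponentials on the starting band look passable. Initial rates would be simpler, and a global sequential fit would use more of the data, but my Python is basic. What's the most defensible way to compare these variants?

Stay with single exponentials on the starting band. They answer a clear question, how fast each variant leaves its starting position, with few assumptions. Initial rates would rest on only one or two early points, and seven time points may not constrain a sequential model well.

Express the starting band as a fraction of total nucleosome signal in each lane. Fit each replicate separately for rate and plateau, fixing the starting value from time zero. Plot all three rates with their geometric mean, and report fold changes with 95% confidence intervals. Compare log rates by ANOVA with Dunnett's test against your reference, including day as a block if variants were run together. Prism can do this without any Python.

Check the residuals for a pattern that repeats across replicates. If there is one, compare interpolated half-times to see whether the ranking holds. For variants that never level off, fix the plateau at the reference value and say so.

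Keep the 60 minute points and plot all three bands. A rise in free DNA would suggest the late dip is disassembly, whereas a rise in the intermediate suggests sliding back off center. Either way, a small dip should barely affect your rates.

A global sequential fit becomes worthwhile if a variant clearly accumulates intermediate and you want to claim that the second step is specifically impaired.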